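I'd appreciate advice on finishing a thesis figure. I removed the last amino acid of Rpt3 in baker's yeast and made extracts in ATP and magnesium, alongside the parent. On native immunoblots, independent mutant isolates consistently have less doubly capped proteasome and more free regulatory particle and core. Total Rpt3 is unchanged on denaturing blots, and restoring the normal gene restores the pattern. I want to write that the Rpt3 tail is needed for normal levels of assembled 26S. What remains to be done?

You can write that with the strain you have. A one-residue deletion causes trouble when it shows no effect and someone concludes that the tail is unimportant. That is a particular risk for Rpt2, whose contribution to stability can stay hidden until all three residues of its HbYX motif are removed. Your edit is in Rpt3 and already produces a clear defect, so a longer deletion is unnecessary for your claim.

Finish the figure in the ordinary way.

1. Run the parent, mutant and restored strain on one native gel with equal protein loading, and show blots for both particles.
2. Quantify unsaturated exposures from your independent isolates, expressing doubly capped proteasome as a fraction of the total core signal in each lane.
3. Plot the individual values, and put the denaturing blot beside them to show that the shortened subunit is present in normal amounts.

State the exact allele in the legend, and report that an intact Rpt3 tail is required for normal 26S levels. The rescue ties the defect to your edit.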